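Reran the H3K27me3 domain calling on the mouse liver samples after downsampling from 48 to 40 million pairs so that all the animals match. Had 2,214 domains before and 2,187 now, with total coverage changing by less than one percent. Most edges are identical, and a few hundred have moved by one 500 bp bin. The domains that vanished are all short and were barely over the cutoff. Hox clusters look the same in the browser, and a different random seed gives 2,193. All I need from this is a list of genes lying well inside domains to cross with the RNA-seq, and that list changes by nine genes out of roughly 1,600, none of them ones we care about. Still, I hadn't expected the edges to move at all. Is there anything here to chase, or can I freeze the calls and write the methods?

You can freeze the calls and write the methods. Nothing here needs chasing.

Edges move because H3K27me3 domains usually taper off, so the outermost bins sit close to the threshold. Removing a sixth of the reads changes their counts slightly, and some fall on the other side. A shift of one 500 bp bin is the smallest change your caller can make, and short domains that barely passed drop out for the same reason. Your second seed already shows that sampling alone moves the count, and both runs are within about 1% of the original. More importantly, the gene list you need changes by only about 0.6%.

Use the 40 million pair calls for all animals and keep the first seed. In the methods, give the downsampling tool and seed, the caller and version, the bin size, cutoff and gap settings, and your exact definition of a gene lying well inside a domain. You could add, "Downsampling from 48 to 40 million read pairs changed total domain coverage by less than 1% and altered the assignment of nine of approximately 1,600 genes."

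Save the BED files and gene list with the command that made them, and go ahead with the RNA-seq comparison.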